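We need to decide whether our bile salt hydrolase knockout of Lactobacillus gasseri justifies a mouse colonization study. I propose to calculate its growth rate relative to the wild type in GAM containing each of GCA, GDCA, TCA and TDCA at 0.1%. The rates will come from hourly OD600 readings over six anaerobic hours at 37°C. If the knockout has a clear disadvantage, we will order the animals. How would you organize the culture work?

Make sure those rates come from liquid cultures before you base an animal order on them. There are anecdotal grounds to expect GAM to solidify gradually at 0.1% GDCA, and a slope measured in setting broth could create or conceal a disadvantage.

Begin with GDCA at 0.05% and the others at 0.1%. That combination serves for six hours with L. paragasseri JCM 5343, but needs confirming for your strains. Prepare tubes at 0, 0.05% and 0.1% GDCA, plus each other salt at 0.1%, in uninoculated, wild-type and knockout sets. Use your assay density and incubation conditions, tilt every hour, and inspect for precipitate, which inflates OD600.

Retain 0.1% GDCA if every set flows. Otherwise take 0.05%, or less if that also thickens, and report the unequal doses beside the rates.

If your decision requires a dose that thickens, use MRS agar at 0.1%, 0.25%, 0.5% and 0.75%, with a salt-free growth control. Five anaerobic days at 37°C will give inhibitory concentrations, though no rates. Base the mouse decision only on clearly scored plates or cultures that still pipette normally at hour six.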